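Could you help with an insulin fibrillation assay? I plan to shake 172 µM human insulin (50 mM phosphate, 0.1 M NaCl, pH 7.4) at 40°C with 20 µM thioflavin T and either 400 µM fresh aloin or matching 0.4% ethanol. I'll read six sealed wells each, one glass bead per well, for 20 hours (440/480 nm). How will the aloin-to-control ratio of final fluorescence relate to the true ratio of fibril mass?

The two ratios agree only if fluorescence per unit of fibril is equal in both conditions. Fresh aloin absorbs mainly in the ultraviolet, so initial attenuation at 440 nm should be modest. However, at pH 7.4 and 40°C it oxidises over hours, well within this run, giving products that absorb visible light. As a rough estimate, converting 10–25% gives 40–100 µM product. With an extinction coefficient of 5,000–10,000 per molar per centimetre and a 0.5 cm path, absorbance would be 0.1–0.5, enough to remove roughly 20–60% of the signal, depending on the optics. Sealing won't prevent this, since the headspace holds ample oxygen.

Aloin also outnumbers thioflavin T twentyfold, so even much weaker binding could displace or quench some dye. Conversely, with only one dye molecule per nine insulins, the signal may flatten at high fibril mass and conceal a modest real decrease.

The fluorescence ratio will most likely fall below the true mass ratio, overstating inhibition, and could be well under one with identical fibril masses. Subtracting a blank cannot correct this proportional loss. Adding aloin incubated for 20 hours to preformed fibrils and reading immediately would estimate the interference, while pelleting the fibrils and measuring soluble insulin by HPLC would give the mass ratio.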